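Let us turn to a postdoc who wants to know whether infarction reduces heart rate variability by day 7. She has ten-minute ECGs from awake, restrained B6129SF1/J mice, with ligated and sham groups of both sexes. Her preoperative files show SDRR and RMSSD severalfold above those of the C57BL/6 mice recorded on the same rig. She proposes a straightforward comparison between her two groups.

Should she go ahead? Trouble arises with restrained C57BL/6 mice, whose variability starts too low for infarction to depress it much. But hers are C57BL/6 × 129 F1 hybrids, which typically start three to four times higher and can lose some 60–80%, at the price of about half dying after infarction. Because labs get mixed results, you should always check the baseline on your own rig, and her files settle that. So yes, she compares ligated with sham and reports each difference with its confidence interval.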